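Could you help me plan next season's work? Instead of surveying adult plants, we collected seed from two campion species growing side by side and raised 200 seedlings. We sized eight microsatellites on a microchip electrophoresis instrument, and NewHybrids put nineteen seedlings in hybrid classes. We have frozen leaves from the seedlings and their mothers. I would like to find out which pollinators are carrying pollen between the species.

Your instrument records fragment lengths, and recurrent mutation can produce the same length in both species. A seedling with two pure parents of one species can therefore inherit an apparently mixed genotype. With eight loci, false calls might reach about a tenth of seedlings. That estimate may transfer poorly to plants, but establish that crossing occurs before watching pollinators.

1. Genotype pure stands of both species, nearby and distant, on the same instrument.
2. Simulate pure, F1, F2 and backcross offspring from them, and classify these with your current settings. Multiply the fraction of pure offspring miscalled by 200. Nineteen must clearly exceed that number, with extra allowance for siblings not being independent.
3. Compare each call with Structure at K = 2, leaving disagreements open.
4. Reanalyze subsets of families, with and without references, and distrust unstable labels.
5. Type the candidates, their mothers and the references at thousands of SNPs, looking for intermediate ancestry.

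Treat the nineteen as putative for now. If SNPs show no admixture, investigate what keeps these neighbors isolated.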